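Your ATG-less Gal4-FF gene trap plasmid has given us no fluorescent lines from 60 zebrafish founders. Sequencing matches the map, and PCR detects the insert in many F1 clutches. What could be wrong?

I'd suspect Gal4FF first. Without an ATG, it's made only as a fusion at the trapped gene's level, where this attenuated activator is probably too weak to detect. Your PCR suggests transposition works, and more founders may not help.

1. Rule out a silenced or missing UAS reporter by crossing those fish to a proven Gal4 driver, or injecting their embryos with about 25 pg of Gal4FF mRNA. Replace the stock if they stay dark.
2. Swap in Gal4-VP16, which is rarely toxic at these levels. Compare both vectors at three days, injecting 25 pg with and without 25 pg of transposase mRNA. If Gal4-VP16 is brighter, and dark without transposase, raise the brightest 20 to 30 percent.
3. If both are dim, check splicing and frame by 5′ RACE. Out-of-frame fusions call for vectors in all three frames, while absent fusions suggest a weak splice acceptor. For in-frame fusions, a 2A before Gal4 might help.

The fallback is a proven trap with its own ATG, where Gal4FF works well. Keep your founders until the reporter is tested.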